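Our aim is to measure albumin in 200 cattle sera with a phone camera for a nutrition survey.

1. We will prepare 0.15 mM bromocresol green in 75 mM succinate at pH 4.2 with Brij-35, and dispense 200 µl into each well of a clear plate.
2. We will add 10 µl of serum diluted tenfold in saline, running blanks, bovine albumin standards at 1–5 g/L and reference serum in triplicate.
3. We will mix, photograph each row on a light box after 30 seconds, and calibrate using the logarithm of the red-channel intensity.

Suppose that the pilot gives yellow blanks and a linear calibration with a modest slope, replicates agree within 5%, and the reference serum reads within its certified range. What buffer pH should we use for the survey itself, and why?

The modest slope is the only pilot result that might tempt me to change the pH, so I want to know what more color would cost. Bromocresol green has a pKa near 4.7, and at pH 4.2 most of the free dye is yellow. Albumin binds and stabilizes the blue form, which absorbs red light. Raising the pH would turn more of the unbound dye blue, darkening the blanks and using up the camera's range without necessarily separating the standards any better. Lowering it would make the blanks paler, but would probably weaken the response too. Yellow blanks suggest that the present balance is about right.

I also wonder whether all the color comes from albumin. The standards are pure protein, whereas cattle serum is rich in globulins, some of which bind the dye and could make a poorly nourished animal with inflammation look better than it is. That binding develops mostly over minutes, however, and each row is photographed at 30 seconds. The reference serum also reads correctly, which argues against a large bias, although it cannot speak for every sick animal.

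Could the samples themselves shift the pH or tint the wells? Each serum ends up diluted 210-fold in a well containing about 70 mM succinate, so it has far too little buffering power to matter. The same dilution makes carotene and mild hemolysis unlikely to register, especially as both absorb little red light. The standards correspond to 10 to 50 g/L in undiluted serum, which should cover both healthy and depleted cattle.

That leaves the possibility that the slope is too shallow to be useful. A phone's red channel collects a broad band of wavelengths, and its images are processed nonlinearly, so I would expect a gentler slope than a spectrophotometer gives at the absorption peak. What matters is the signal relative to the scatter, and with a linear calibration and replicates within 5%, I see no sign that sensitivity is limiting the survey.

I would keep the buffer at pH 4.2 and go ahead with the 200 sera as planned. I am confident in that choice, because it gives a low background with adequate albumin binding, and the pilot shows acceptable precision and accuracy under those conditions.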